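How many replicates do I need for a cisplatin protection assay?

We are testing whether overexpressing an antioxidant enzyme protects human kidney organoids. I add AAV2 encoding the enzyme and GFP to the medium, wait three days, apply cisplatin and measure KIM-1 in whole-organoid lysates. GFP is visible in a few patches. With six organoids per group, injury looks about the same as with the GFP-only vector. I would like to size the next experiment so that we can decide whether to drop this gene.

Fix delivery before calculating a sample size. Your lysates probably consist mainly of untransduced cells, which would swamp even strong protection in those patches. AAV2 tends to label kidney organoids weakly, whereas AAV6 can give fluorescence nearly throughout within three days.

Compare the two using matching GFP cassettes and a vector-free control. Count dissociated sibling organoids, and dose intact, suspended ones at 100,000 vector genomes per cell. Dividing the total genomes needed by the titre per mL gives the volume in mL. At 72 hours, take images and measure the positive fraction of live single cells against the control.

Also section a few and stain with LTL, because you need expression in proximal tubules, including deep ones. Coverage by lineage is not well established for AAV6, and neither is freedom from toxicity.

Next, verify enzyme expression from the better capsid, and choose the lowest effective dose that does not itself raise KIM-1 or kill cells. Base your power calculation on the variability under those conditions. Your present result is no reason to drop the gene.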